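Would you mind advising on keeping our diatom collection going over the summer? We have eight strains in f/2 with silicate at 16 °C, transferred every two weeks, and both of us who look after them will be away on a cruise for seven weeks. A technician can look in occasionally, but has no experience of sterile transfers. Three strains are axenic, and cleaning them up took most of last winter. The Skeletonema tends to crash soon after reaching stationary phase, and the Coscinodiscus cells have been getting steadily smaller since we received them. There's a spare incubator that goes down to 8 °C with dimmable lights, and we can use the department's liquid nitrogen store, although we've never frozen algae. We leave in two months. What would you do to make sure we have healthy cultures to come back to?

I'd keep them cool and dim so that nobody needs to transfer them, and send backups to another lab. You have just enough time for a rehearsal.

1. This week, try all eight at 10 °C and 10 to 20 µmol photons per square metre per second, on a 12:12 cycle. Keep warm-water strains, and any that struggle, shaded at 16 °C.
2. Check weekly, and subculture at week five or six to confirm recovery.
3. Before leaving, inoculate three flasks per strain at about 1:100, split between incubators. Test the axenic strains in marine broth beforehand.
4. Ask an experienced colleague or culture collection to maintain duplicates, especially the axenic strains and Skeletonema. Failing that, teach the technician to inoculate prefilled Skeletonema flasks fortnightly, leaving your reserves unopened.
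5. Start Coscinodiscus from the largest cells and ask about a replacement now. Shrinkage is normal with division, and cooling only slows it.

Freezing is worthwhile extra insurance for the axenic strains. Try 5 to 10% DMSO, cooling at 1 °C per minute to minus 80 °C before liquid nitrogen, and trust it only after a test thaw regrows. Coscinodiscus is unlikely to survive it.

Leave the technician a weekly checklist for temperature, lights and colour, and keep the old flasks until your first transfers back are growing.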